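**Counting a target that changes form**

The stain IB4 is used to count microglia, the brain's resident immune cells. In mixed rat cultures it marks the round, activated ones brightly, but branched ones can be lost in the background. A treatment that changes their shape may therefore seem to increase their number.

A PCR assay for papillomavirus integration is meant to catch viral genomes that have broken open and joined a chromosome. It responds only when the damage falls within the short region being amplified. Genomes interrupted elsewhere pass as unintegrated unless more regions are covered.

Each assay accurately measures a subset, and misleads when that subset is taken for the whole.

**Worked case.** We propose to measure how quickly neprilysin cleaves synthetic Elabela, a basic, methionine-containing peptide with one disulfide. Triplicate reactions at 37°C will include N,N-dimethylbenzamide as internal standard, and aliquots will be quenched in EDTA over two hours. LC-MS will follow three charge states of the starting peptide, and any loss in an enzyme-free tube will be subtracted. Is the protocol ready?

Three charge states still describe just one chemical form. Unmodified peptide corresponds to the round cells, or to breaks within the amplified region, and oxidized peptide to the overlooked remainder. That remainder can grow to almost half the total during this incubation, suggesting a half-life of a few hours even when nothing is cleaved. The subtraction offers no assurance, because the oxidation, whose source is unknown, may depend on the enzyme preparation.

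The protocol needs wider coverage, since oxidized full-length peptide is still uncleaved. No new stain or primer is required, only more ions. Scan the first and last time points over m/z 300–1200, checking for one and two added oxygens. Monitor each full-length form found in every aliquot, at its own retention time. Replace the subtraction with the sum of unmodified and oxidized areas, divided by the internal standard area. Report the oxidized fraction separately, and calculate a half-life only if the total declines.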